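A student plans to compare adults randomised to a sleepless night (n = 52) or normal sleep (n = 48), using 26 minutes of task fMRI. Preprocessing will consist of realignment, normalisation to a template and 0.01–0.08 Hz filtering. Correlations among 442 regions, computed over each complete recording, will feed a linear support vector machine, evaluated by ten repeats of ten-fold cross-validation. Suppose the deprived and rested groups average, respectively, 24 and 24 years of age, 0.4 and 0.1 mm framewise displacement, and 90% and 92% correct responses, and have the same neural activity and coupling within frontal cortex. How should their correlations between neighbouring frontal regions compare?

Age and accuracy are closely matched, but the deprived group moves four times as much, and 0.4 mm is substantial. Realignment restores head position without removing the intensity changes that movement causes. Much of that artefact survives 0.01–0.08 Hz filtering, and this pipeline has no censoring or nuisance regression. Neighbouring regions share the artefact, especially near the frontal edge of the brain, which inflates their correlations. A classifier could exploit this even under cross-validation, so the student should regress out nuisance signals, censor high-motion volumes and compare motion-matched subsets. As planned, correlations between neighbouring frontal regions should be higher in the deprived group, despite identical neural coupling.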